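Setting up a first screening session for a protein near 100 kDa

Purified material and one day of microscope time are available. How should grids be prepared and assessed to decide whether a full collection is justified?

Freeze a small concentration series, screen it in the morning, and spend the afternoon on a pilot dataset. Beforehand, check homogeneity by mass photometry or negative stain. Use a fresh size exclusion peak in about 20 mM HEPES and 150 mM NaCl, without glycerol, which reduces contrast.

Prepare about eight glow-discharged 300 mesh R1.2/1.3 grids, preferably gold. Try 0.5, 1.5 and 3 mg/mL in duplicate, applying 3 µL and blotting for 3 or 5 seconds at 4 °C and near 100% humidity. Make the last two at about 5 mg/mL with 4 to 8 mM CHAPSO, in case the air-water interface causes trouble. If protein is scarce, try graphene oxide at around 0.1 mg/mL. For a kinase-cyclin complex with known or suspected orientation bias, also freeze about 0.4 mg/mL with and without 200 µM of a lysine-rich cryo-EM additive peptide resembling the cyclin B1 amino terminus, which may broaden the views.

Give each grid 20 minutes, taking an atlas and imaging holes of differing thickness. Look for crowded but separate particles in the thinnest ice that holds them, ideally 20 to 40 nm.

From the best grid, collect 500 to 1,000 movies at about 0.8 Å per pixel, 50 electrons per Å² and 1 to 2 µm underfocus, processing live.

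A full collection is justified by 2D classes showing secondary structure in several distinct views, a plausible ab initio map that refines with broad angular coverage and no streaking, and enough good squares for several thousand movies. One dominant view calls for an additive such as detergent, or failing that tilting, while featureless classes call for thinner ice or better biochemistry. Keep the best grid for the collection itself.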